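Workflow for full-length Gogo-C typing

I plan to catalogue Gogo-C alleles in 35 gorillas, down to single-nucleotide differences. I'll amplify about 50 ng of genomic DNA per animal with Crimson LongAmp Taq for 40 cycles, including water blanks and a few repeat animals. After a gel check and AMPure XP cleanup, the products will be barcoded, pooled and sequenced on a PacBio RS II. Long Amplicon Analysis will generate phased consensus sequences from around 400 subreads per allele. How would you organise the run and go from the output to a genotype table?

Forty cycles will leave polymerase errors in many molecules, but a false consensus needs the same error in a large share of them. Your 50 ng supplies roughly 7,500 copies of each allele, so even a first-cycle error should be negligible if the DNA is reasonably intact. Read errors also largely average out across 400 subreads, although homopolymer lengths deserve inspection.

Late cycles can also join incomplete products from two alleles into chimeras. These should usually be minor clusters, recognisable as mosaics of that animal's two main sequences, so keep chimera filtering on.

As for handling, the Crimson dye and buffer should wash away during bead cleanup, and gel stain and UV cannot damage the library if you only run an aliquot.

Your workflow should therefore resolve single-nucleotide differences. Give each animal and independent repeat PCR its own barcode, pool equimolarly, and use AMPure PB for the SMRTbell cleanups. Demultiplex, run Long Amplicon Analysis per barcode, trim primers, and align to IPD-MHC references to confirm the locus and annotate exons. Expect one or two well-supported Gogo-C sequences per animal, investigating any third for chimerism or a co-amplified paralogue. Confirm novel alleles in a second animal or independent PCR, and recheck apparent homozygotes, ideally with alternative primers. Then collapse identical sequences into a named catalogue, and tabulate animal, both alleles, subread support, novelty and confirmation status.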